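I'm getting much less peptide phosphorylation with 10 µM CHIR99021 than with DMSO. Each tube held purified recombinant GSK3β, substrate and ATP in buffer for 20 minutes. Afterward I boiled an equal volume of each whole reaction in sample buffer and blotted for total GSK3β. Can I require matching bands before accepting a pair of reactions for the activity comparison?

Your band intensities arise from the enzyme pipetted into each tube and carried onto the membrane. In living cells they would also reflect synthesis and turnover. There CHIR99021 can lower total GSK3β, as in SH-SY5Y after 24 hours at 10 µM, making equal bands an unfair requirement and potentially inflating phospho-Ser9/total.

Your purified reactions have no machinery for making or degrading the kinase, so go ahead. Divide the treated band by the DMSO band and require agreement within your replicate variation. If they differ, check pipetting and transfer, then repeat that pair.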